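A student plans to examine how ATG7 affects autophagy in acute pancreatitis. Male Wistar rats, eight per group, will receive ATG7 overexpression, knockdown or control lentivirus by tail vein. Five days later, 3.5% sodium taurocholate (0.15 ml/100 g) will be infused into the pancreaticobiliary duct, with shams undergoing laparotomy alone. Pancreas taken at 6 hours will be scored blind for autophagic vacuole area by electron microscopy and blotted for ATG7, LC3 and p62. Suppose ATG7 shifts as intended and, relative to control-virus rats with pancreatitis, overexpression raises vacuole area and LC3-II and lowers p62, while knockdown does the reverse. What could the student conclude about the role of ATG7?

Your vacuole area and LC3-II measurements report how much autophagic membrane is present at six hours, which reflects both formation and removal. Both would rise if clearance were blocked, and that deserves attention because pancreatitis itself impairs lysosomal degradation.

But consider what you would see if ATG7 overexpression only caused a blockage. Vacuoles and LC3-II would rise, while p62, which is consumed by autophagy, would accumulate or stay level. You have p62 falling instead, and knockdown gives fewer vacuoles, less LC3-II and more p62, as expected when formation is reduced. This also fits ATG7's function as the activating enzyme for LC3 lipidation. Any lysosomal impairment from taurocholate is present in your control-virus rats too, and it evidently need not be complete.

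The remaining risk is that p62 changes for another reason, such as altered transcription, loss from necrotic tissue or movement into insoluble aggregates missed by your lysis buffer. To overturn the reading, that effect would have to lower p62 with overexpression and raise it with knockdown, while the vacuoles and LC3-II independently followed the pattern expected for altered autophagy. That is possible, but considerably less likely than a change in autophagic turnover. Measuring p62 mRNA and blotting a total SDS lysate would check much of it.

The student can reasonably conclude that ATG7 promotes autophagy in the pancreas in this model at six hours, with more ATG7 increasing autophagosome formation and less ATG7 reducing it. The p62 results support corresponding changes in degradation, although measuring flux directly would need a lysosomal inhibitor arm, such as chloroquine. These results do not show that clearance is fully normal, or whether ATG7 protects or harms the pancreas, which would require injury measures such as necrosis scores and serum amylase or lipase.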